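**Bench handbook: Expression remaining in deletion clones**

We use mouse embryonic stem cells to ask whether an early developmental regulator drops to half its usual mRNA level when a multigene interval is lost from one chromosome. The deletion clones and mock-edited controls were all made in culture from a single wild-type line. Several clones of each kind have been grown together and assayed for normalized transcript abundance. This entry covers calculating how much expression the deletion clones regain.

1. **Confirm where the deletion arose.** In early embryos, a deficiency carried by the mother can alter the egg and elevate zygotic transcription, exaggerating compensation. Such work needs reciprocal crosses and an estimate from paternal transmission. Our deletion was made in a dish, and every clone descends from the same embryo. Maternal genotype cannot differ, so the direct comparison is appropriate and no breeding is needed.

2. **Verify copy number and culture state.** The calculation assumes one copy versus two in cells at a comparable stage of differentiation.

3. **Average replicate wells within each clone.** Wells from one clone are not independent editing events.

4. **Divide the deletion clones' mean by the control clones' mean.** Call this R. Losing a copy without any adjustment would give 0.5, so the proportion regained is 2R − 1.

5. **Give an interval based on variation among clones.** This shows whether a departure from one half exceeds ordinary clonal scatter.

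6. **Report the value as compensation in cells carrying this deletion.** The ratio measures how much expression returns, but does not identify the mechanism.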